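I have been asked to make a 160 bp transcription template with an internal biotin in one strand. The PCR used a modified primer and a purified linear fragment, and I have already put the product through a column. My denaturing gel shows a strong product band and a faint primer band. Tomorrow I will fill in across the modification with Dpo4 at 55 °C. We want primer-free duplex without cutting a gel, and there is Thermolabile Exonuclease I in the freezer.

That faint band decides my order of work. Dpo4 still functions at 37 °C, where leftover primers can pair through short matches. It could extend them into dimers before they are digested, and Exonuclease I leaves duplexes alone. I will therefore run another column straight after the 55 °C incubation to remove polymerase and dNTPs, add ThermoPol buffer to 1X, and only then digest. I would skip that column only if primers were undetectable. The evidence is qualitative, so I will compare gels before and after digestion for new short bands.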